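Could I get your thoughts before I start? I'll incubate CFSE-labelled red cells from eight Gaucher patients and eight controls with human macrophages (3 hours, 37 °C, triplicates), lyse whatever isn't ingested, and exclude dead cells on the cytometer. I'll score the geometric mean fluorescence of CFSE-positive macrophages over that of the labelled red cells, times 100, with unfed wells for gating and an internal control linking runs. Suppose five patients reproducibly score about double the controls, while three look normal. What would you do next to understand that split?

The first consideration is whether the score reflects ingestion. Fluorescence per macrophage depends on labelling, digestion and quenching as well as the number of cells eaten. Dividing by the red cells' own fluorescence corrects for labelling, and lysis removes most external signal. Digestion could cost some signal over three hours, but it would have to differ about twofold between donors, in the same macrophages, to create this split. That is much less likely than a difference in uptake. The score describes load per positive macrophage, so the percentage positive is worth extracting from the same files.

A second possibility is that eight patients sample a continuum that merely looks like two groups. Even so, reproducible twofold differences would need explaining.

The next step is therefore to treat the variation as biological and compare it with the clinical records, starting with enzyme replacement or substrate reduction therapy and its duration, then splenectomy, genotype and disease activity. The leading hypothesis is that the three normal scorers are treated or mildly affected and have less lipid in their red cells. Measure red-cell glucosylceramide and glucosylsphingosine against the individual scores, alongside deformability, phosphatidylserine exposure and CD47. If lipid burden tracks uptake, test causation with paired samples before and after therapy and by loading control red cells with those lipids.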